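Does avoiding an interfering substance's best-known wavelength get rid of it?

The inhibitor trans-Ned 19 is excited by ultraviolet light, so a cytometrist may switch that laser off and feel safe. The compound can nevertheless register in the green detector, where treated cells with no fluorescent reporter are then scored as positive.

Chlorophyll emits mainly red, so a microscopist may attribute a green ring around a chloroplast to a tagged protein. Untagged chloroplasts can show that ring too. Each worker has judged a substance by its peak and overlooked what it contributes elsewhere.

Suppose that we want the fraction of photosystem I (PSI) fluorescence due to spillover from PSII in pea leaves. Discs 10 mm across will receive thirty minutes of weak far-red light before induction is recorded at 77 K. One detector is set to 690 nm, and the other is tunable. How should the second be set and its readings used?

PSII, like the drug and the chloroplast, emits outside its familiar band, and that light is assigned to whatever the channel was meant for. Spillover is recognised by variable fluorescence, which PSII has in abundance, so the estimate errs upward. A 15% PSII share turns a true 0.27 into 0.38.

The first two problems can be exposed with cells lacking the tag. A leaf without PSI would be no matched control, so here the spectrum must serve. PSII emission in leaves extends as a long, gentle tail beyond the PSI band. Neither the PSI peak at 735–740 nm nor the region past 760 nm is as pure as about 750 nm.

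Begin with replicated measurements of R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm, plus an Fm spectrum. Set the detector at the lowest R. Estimate the remaining PSII share, γ = (a + bλ)/Fm, by fitting R = γR690 + (1 − γ)RI, where RI is the ratio for pure PSI. Report S = (R/R690 − γ)/(1 − γ), along with its range for γ from 0 to 0.20.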